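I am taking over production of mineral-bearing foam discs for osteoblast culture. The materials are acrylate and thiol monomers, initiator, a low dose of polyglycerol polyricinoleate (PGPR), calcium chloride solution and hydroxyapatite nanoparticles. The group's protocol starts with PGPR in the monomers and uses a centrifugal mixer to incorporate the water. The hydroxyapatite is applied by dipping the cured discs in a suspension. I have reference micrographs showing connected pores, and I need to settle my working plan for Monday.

I should keep the existing protocol, with PGPR dissolved at the start and emulsification in the centrifugal mixer.

Seeing hydroxyapatite listed beside a low surfactant dose did make me pause. When the two stabilize an emulsion together, premixing them can prevent it from holding, probably because the surfactant changes the particles' wettability. Waiting until all the water is in can leave the pores shut. In that situation I would dilute the PGPR in monomer, add it immediately before the last share of water, and emulsify by shaking. Labs do not all find the same thing, so I would check that order against early and final addition at a matched dose.

Our mineral, though, first touches the material after it has cured. The liquid emulsion contains only one stabilizer, PGPR, and withholding it would leave the first droplets unprotected. Monday's work is therefore routine.

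1. I will weigh out the monomers, initiator and full PGPR dose, and mix until the oil phase is uniform.
2. I will measure the specified calcium chloride solution, whose salt helps limit Ostwald ripening.
3. I will add it in portions, running the centrifugal mixer at our established setting after each and confirming that no free water remains.
4. I will fill the molds, cure under the usual conditions and cut the discs.
5. I will fracture a dried spare and compare its pores and windows with the reference electron micrographs.
6. I will dip the remaining discs in the hydroxyapatite suspension, then rinse and dry them.
7. I will confirm surface mineral with alizarin red, using a rinsed, undipped disc as a control, and check that the coating has not blocked the windows.
8. I will test cell attachment and viability on discs in the condition in which they will be used.

The mixing order would need another look only if we moved the particles into the emulsion itself.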